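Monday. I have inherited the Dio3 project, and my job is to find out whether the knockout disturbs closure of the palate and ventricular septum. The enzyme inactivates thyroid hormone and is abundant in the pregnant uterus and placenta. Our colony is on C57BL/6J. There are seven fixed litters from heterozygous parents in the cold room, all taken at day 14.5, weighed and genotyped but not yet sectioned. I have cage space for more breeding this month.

What will I call normal? Every wild type in those jars had a heterozygous mother and probably mutant neighbors. If that pregnancy slows everyone down, the genotypes could look alike while all of them are delayed.

So the cage space goes to wild-type × wild-type matings and fresh intercrosses, run together for days 14.5 and 18.5. I will use our own colony's breeders, matched for age and parity. The old litters can supply between-litter variance for choosing dam numbers.

I need four groups: the three intercross genotypes and the offspring of wild-type parents. Null minus wild-type littermate gives the genotype effect. Wild-type littermate minus the outside wild type gives the shared effect, and their sum is the total. I will model each age separately, with cross, genotype, sex, litter size and a random litter effect.

I will score all sections blind and plot defects against weight. An open palate or septum at 14.5 may just be late, so persistence near term matters. Even if the wild-type groups differ, I cannot claim hormone exposure caused it without further work.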